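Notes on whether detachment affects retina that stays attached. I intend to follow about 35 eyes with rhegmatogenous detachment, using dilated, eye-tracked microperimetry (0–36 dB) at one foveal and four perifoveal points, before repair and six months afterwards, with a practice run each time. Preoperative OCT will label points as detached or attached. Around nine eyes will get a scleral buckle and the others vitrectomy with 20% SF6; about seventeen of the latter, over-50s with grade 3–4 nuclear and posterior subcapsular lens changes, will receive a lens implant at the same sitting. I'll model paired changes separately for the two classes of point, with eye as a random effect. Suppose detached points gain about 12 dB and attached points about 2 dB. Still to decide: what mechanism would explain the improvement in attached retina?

Before choosing a retinal mechanism, consider what happens to the light on its way in. Microperimetry sets stimulus brightness outside the eye, and about half your eyes will exchange a substantial cataract for a clear implant between tests. Grade 3–4 nuclear and posterior subcapsular changes absorb light and scatter it, reducing the contrast of small targets. Dilation and eye tracking do not remove that loss, and a random effect for eye does not separate it from recovery.

The size is about right to explain your result. If those seventeen eyes contribute their share of attached points, a gain of about 4 dB in each would produce the whole 2 dB average with no change elsewhere. As a rough estimate, removing cataracts this dense could give 2–5 dB. Clearing vitreous pigment or haze could add a little, while cataract progression after vitrectomy and gas would pull the other way in eyes that keep their lenses. None of this comes close to explaining 12 dB at detached points.

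Learning could also raise the second score, particularly as the first test comes during an anxious, urgent visit. Your practice runs should keep that to a fraction of the gain, so I would give it much less weight.

The likeliest explanation for much or all of the 2 dB is therefore clearer optics from cataract removal, and I would not present it as recovery of attached retina. Add lens surgery and its interaction with time to the model, and report the implant, vitrectomy-only and buckle groups separately. I expect the gain to concentrate in the implant group. Eyes already pseudophakic and buckled eyes with stable lenses offer the cleanest check, although their numbers will be small. Only if they also improve, beyond retest changes in fellow eyes, would I pursue a mechanism such as resolving inflammation or restored perfusion. Detached points would still show substantial real recovery, with a small optical contribution.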